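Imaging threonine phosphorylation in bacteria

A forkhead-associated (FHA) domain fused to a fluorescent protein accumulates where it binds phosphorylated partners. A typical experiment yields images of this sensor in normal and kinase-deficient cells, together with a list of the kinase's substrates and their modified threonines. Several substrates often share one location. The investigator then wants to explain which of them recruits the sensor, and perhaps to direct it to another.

Peptide preferences, including the residue three places after the phosphothreonine, describe only part of recruitment. A whole protein may provide a second contact or most of the accessible phosphosites. Exchanging motifs can therefore leave the old target bound and the new one unrecognized.

Begin by identifying the recruiter with threonine-to-alanine mutants, checking their morphology in the working medium. Use motif exchanges diagnostically, and confirm that the chimeras are phosphorylated.

Next, predict the domain's complex with each complete phosphoprotein. Confident docking alone does not identify a target, so examine interfaces and predicted aligned errors for contacts unique to the recruiter. Alter these on the substrate, on the sensor, and on both. Before attributing weaker localization to binding, exclude reduced phosphorylation, reduced sensor abundance, and aggregation.

In parallel, compare domains with differing peptide preferences. Convergence on one substrate points toward availability.

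These explanations rest on narrow evidence without affinity measurements. Grafting the second surface with the motif, or screening new domains, remains exploratory. Try either without the original phosphosite, and require dependence on the kinase and the new threonine.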